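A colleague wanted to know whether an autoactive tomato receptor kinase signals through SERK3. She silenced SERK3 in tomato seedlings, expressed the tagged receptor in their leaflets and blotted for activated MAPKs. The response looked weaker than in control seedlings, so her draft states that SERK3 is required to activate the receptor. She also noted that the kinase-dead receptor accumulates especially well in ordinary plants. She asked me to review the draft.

The conclusion is premature. Although inactivating a receptor can raise its abundance, removing its partner can lower it, as happens with SOBIR1. Her leaflets may simply contain less receptor. This needs checking in tomato, so she should immunoprecipitate the receptor from equal total protein and compare amounts. She should also co-express it in unsilenced plants with a neutral control, wild-type SERK3 or dominant-negative SERK3, matching receptor levels. Dividing the receptor's Pro-Q Diamond signal by its Sypro Ruby signal gives phosphorylation per unit protein. A lower ratio and weaker response with the variant than with wild type would support her claim.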